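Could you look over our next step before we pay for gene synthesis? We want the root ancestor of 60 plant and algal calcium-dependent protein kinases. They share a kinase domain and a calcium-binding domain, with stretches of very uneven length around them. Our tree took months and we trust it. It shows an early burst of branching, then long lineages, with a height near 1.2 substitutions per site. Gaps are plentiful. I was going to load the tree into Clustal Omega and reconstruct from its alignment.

Use MAFFT E-INS-i (`--genafpair --maxiterate 1000`) for your main alignment. It suits proteins with several alignable domains and is among the best choices for very deep ancestors. On a family like yours, giving Clustal Omega the right tree can improve younger nodes while damaging the one you want. PAGAN shares this unexplained behavior, so either should make its own guide tree if used.

Your tree has two jobs. First, give it to PRANK, which it helps from root to tips, for a second alignment. Then use it for marginal reconstruction from both untrimmed alignments, inferring indels by likelihood.

Before ordering, line up the two roots and regard every conflict as unresolved. Be wary if either is much longer than the other or than present-day kinases. Reconstruction copes better with unrelated residues squeezed together than with homologous ones pulled apart, probably because surplus columns turn into surplus sequence.

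The ranking has only simulation support. If the decision stays close, evolve artificial sequences along your tree with realistic indel rates and compare the pipelines at the root alone.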